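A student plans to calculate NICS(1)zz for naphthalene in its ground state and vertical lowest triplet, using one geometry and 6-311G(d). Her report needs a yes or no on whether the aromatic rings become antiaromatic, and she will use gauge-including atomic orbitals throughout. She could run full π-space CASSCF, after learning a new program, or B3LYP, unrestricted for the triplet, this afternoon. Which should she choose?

Dependence on the coordinate origin, the usual worry with magnetic properties, is removed by her gauge-including orbitals. The quicker route does, however, rest a classification on a single approximation, whose error no internal check will display. That becomes dangerous when a change of method can carry the value across a category boundary. UB3LYP makes small-acene triplets about 10–30 ppm more antiaromatic than CASSCF does, enough to mislabel the nearly neutral outer rings of anthracene.

But she needs only a yes or no, for rings far from the boundary. Triplet naphthalene lies tens of ppm above zero by either route, so the exaggeration will occur without changing her answer.

She should use B3LYP this afternoon. She places a probe 1 Å above a ring center, with z perpendicular to the plane, and takes −σzz for each state, using the orbital contribution. A clearly negative ground-state value and a clearly positive triplet value answer the question, and no second method is needed.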